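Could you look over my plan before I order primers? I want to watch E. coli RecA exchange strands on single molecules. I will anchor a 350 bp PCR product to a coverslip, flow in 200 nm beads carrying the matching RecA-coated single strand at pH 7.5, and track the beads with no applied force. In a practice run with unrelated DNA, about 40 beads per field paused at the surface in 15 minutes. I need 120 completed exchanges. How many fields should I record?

Change the target first. A short blunt duplex reacts in a tube, but in this assay it gives almost no exchange at pH 7.5. Leave 35–40 single-stranded nucleotides at both ends of the anchored strand, and expect roughly 10–20% of encounters to become stable tethers. The tails probably ease invasion.

1. Design a 350-nucleotide strand with a 5′ anchor, fully complementary to your invading strand. Use nested primers for a centered 274-nucleotide outgoing strand, leaving 38 nucleotides exposed per end.
2. Make the three strands in separate PCRs. In each, use a 5′-phosphorylated primer for the unwanted strand, then remove that strand with lambda exonuclease.
3. Gel-purify the strands, anneal the anchored and outgoing ones, and gel-purify the hybrid. Bare anchor strands could catch beads without exchange.
4. Attach beads to the invading strand's 5′ end. Preform filaments with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5.
5. Record for 15 minutes and wash. Efficiency is the number of surviving tethers divided by all encounters longer than 200 ms. Count as products only tethers whose Brownian motion matches a full-duplex standard, usually about two thirds.
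6. Run controls without RecA, with heterologous DNA and with ADP, expecting a few percent at most. Confirm displacement separately with the bead on the outgoing strand, looking for release above control levels.

Calculate fields as desired products / (encounters per field × efficiency × product fraction). Starting values give 120 / (40 × 0.15 × 0.65), or about 31 fields. Update this after a pilot, because the expected yields rest on limited evidence and the tail length has not been optimized.

Tails may let exchange begin by RecA-assisted annealing. If you need initiation within intact duplex, keep the blunt target, use pH 6.5, and record about three times as many encounters.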